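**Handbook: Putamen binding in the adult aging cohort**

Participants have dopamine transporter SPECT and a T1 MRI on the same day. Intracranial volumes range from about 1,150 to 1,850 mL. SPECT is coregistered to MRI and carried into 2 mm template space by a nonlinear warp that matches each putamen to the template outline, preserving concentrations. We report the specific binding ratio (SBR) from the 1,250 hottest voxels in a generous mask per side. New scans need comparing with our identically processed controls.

1. Confirm the registration type, because it determines whether a constant count is fair. After affine registration alone, small heads have oversized striata, since striatal volume follows only about intracranial volume^0.4. A constant count then overestimates their binding and should be multiplied by DET^0.6, where DET is the native-to-template determinant. Our warp brings every putamen to the template's size, so that cause is absent.
2. Inspect the warped MRI and the SPECT overlay, and repeat any failed alignment. Misplaced images can move uptake outside the mask.
3. Keep the count at 1,250 for everyone. It already samples a comparable share of each registered putamen. Scaling it would draw extra low-uptake voxels into the average for small heads and introduce a bias.
4. Divide each side's mean by reference uptake and subtract one. This expresses specific binding relative to background.
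5. Compare the lower side with the existing control limits, since loss often begins asymmetrically. Those limits apply because the controls went through the same processing.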